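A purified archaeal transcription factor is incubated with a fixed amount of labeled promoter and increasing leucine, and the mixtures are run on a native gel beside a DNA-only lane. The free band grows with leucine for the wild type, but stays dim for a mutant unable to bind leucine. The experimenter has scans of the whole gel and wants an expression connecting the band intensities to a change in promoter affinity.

Taking 1 − F as bound would count precipitate as promoter recognition. Relative to the DNA-only total, probe is free (F), in soluble complex (C), smeared (S), in wells (W) or missing (M). These sum to one, so:

ΔF = −ΔC − ΔS − Δ(W + M).

Release lowers C, whereas preventing precipitation lowers W + M. Both raise F and require leucine binding, so the mutant cannot separate them. Track each term.

Since Kd = [free protein] × F/C involves only dissolved species, titrate centrifuged solutions with and without leucine. Accept only Kd increases clearly exceeding replicate error and a nonbinding analogue's effect.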